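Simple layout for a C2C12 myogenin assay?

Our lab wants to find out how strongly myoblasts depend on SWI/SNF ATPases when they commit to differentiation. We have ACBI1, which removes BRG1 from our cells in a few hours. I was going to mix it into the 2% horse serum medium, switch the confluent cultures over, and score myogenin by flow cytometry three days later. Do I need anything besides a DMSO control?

You need an arm that receives ACBI1 in growth medium 24 hours before the serum switch and stays on it. Make that your main comparison. Simultaneous addition could understate the dependence, since chromatin may remain permissive while commitment begins. Verify depletion at the switch, and check that the myoblasts are still healthy and undifferentiated.

Then locate the sensitive period with two series. In one, delay the first dose and treat until harvest. In the other, pretreat and withdraw on successive days, checking BRG1 recovery. The 24 hours comes from neural induction, so test other lead times in muscle.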